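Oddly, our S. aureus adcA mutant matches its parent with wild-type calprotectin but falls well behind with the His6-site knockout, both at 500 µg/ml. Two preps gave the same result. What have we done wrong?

Probably nothing. With wild-type calprotectin, S. aureus gets zinc mainly through staphylopine and the Cnt importer, so it can do without AdcA. The His6-site knockout still binds zinc but leaves manganese and ferrous iron available. Staphylopine binds many metals, so these probably hinder its zinc delivery and make AdcA matter, though that mechanism isn't proven. Judge AdcA's contribution with wild-type protein, and report the knockout as a different metal environment.

To check it:

- Titrate zinc into the knockout cultures, which should close the gap. You have about 20 µM heterodimer, so try 5 to 40 µM.
- Titrate manganese and iron separately at fixed zinc and knockout protein. A widening gap supports interference.
- Test the double-site knockout, which should let both strains grow normally.
- Complement adcA to exclude a secondary mutation.

I'd also run both proteins from 125 to 1,000 µg/ml, since a single dose can miss the window where strains separate.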